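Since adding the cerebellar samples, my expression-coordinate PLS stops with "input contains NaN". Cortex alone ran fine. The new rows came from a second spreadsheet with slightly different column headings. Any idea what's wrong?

Most likely the mismatched headings stopped the columns lining up when you combined the sheets. Tools such as pandas concat or dplyr bind_rows match by exact name, so "MNI_x" and "mni_x" become two columns, each padded with missing values for the other sheet's rows. Rename the second sheet's headings to match the first, then combine them again.

To confirm it, count the missing values per column, separately for cortex and cerebellum, in both the expression and coordinate matrices just before the fit. In pandas, df.isna().groupby(df["region"]).sum() does this, provided the region column itself merged properly. The pattern points to the cause:

- If you have near-duplicate columns, each empty for one tissue, it is the headings. Strip stray spaces, standardise case and map the remaining names explicitly. Also look for gene aliases, Ensembl version suffixes and symbols that Excel turned into dates.
- If some genes are missing throughout the cerebellum and have no counterpart, the sheets contain different gene lists. Keep the shared genes.
- If whole rows lack coordinates or expression, check for sample IDs that failed to match, or blank rows at the bottom of the sheet.
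- If the gaps are scattered, look for empty cells or text such as "n.d." that became NaN on conversion to numbers.
- If the NaNs only appear after preprocessing, look for logs of negative values or z-scoring of constant genes. Check whether the new sheet was already logged, and drop genes with no variance.

If a few values really are missing, drop samples without coordinates, and either drop the affected genes or impute their medians within each training fold. Avoid filling everything with zero or dropping all incomplete rows, since the first creates a false tissue difference and the second could remove every sample.

Before rerunning, check that both sheets use the same expression normalisation, coordinate space and units, because those mismatches won't raise an error.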